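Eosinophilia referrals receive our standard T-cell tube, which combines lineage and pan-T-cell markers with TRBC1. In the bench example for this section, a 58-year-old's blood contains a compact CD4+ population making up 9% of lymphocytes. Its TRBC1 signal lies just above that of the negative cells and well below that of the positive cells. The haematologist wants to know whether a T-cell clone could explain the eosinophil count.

Such patterns arise both from real clones and, commonly, as an artefact of staining TRBC1 alone.

1. Report the subset as "indeterminate for clonality", because benign blood can look identical.
2. Regate αβ cells using other antigens, because selecting on TRBC1 manufactures uniformity.
3. Restain with TRBC1 plus TRBC2 and acquire at least 200 gated events, so that both isoforms are measured directly.
4. Require a TRBC2:TRBC1 ratio under 0.18 or over 5.7, or independent confirmation of clonality, before reporting even a clone of uncertain significance, because that term asserts restriction.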